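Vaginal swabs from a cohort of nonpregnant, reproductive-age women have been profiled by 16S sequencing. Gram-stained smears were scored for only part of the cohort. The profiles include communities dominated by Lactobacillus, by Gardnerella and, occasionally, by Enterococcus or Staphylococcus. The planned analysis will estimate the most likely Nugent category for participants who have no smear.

Reads arise as shares of amplified DNA, whereas Nugent scores come from cells counted per field, so scarce Lactobacillus reads need not raise a score. We will therefore assign each profile to its closest VALENCIA reference subtype and predict that subtype's commonest category among blinded, paired smears. For Enterococcus- and Staphylococcus-dominated subtypes, our starting expectation is 0–3, although adding morphotype points suggests 4–6. Because evidence for these rare communities is thin, we will check each separately, counting women as well as samples. Low predictions will not be taken to establish vaginal health.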